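**Handout: before counting replicates**

Small, dense lung organoids can stain beautifully and still refuse to come apart into living cells. This can happen, for unknown reasons, when adult human cultures get a maturation drug and lose their growth signals together. Supplying the drug in complete medium is the gentler route to usable cells.

Ultraviolet mutation assays have a similar trap. Some pseudomonads yield few induced mutants at a high dose and many at a low one, probably because heavy killing removes them. Repeating the high dose cannot fix this. In both cases, extra force reduces the useful yield.

**Exercise**

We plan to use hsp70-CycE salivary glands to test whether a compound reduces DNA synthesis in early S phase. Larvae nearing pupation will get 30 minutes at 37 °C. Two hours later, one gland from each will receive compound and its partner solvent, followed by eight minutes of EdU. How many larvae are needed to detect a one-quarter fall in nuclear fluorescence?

**Solution**

The calculation presumes that a drastic treatment delivers the material we want, which neither example encourages. The shock stands in for the stripped medium or heavy irradiation, and the useful yield is nuclei in early S phase. This plan will give mixed stages, whose differing brightness could bury the effect. More larvae would only sharpen an average over the wrong population.

Fix the induction first. The usual 37 °C delays and scatters entry, probably because recovery from a transcription block is uneven. Give 30 minutes at 35 °C to larvae about to pupate, when natural S phases have largely ceased. Dissect at one fixed time 70–90 minutes later, near 90 for almost complete labelling. Confirm early patterns in a pilot, and calculate the number of larvae from its paired-gland differences.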